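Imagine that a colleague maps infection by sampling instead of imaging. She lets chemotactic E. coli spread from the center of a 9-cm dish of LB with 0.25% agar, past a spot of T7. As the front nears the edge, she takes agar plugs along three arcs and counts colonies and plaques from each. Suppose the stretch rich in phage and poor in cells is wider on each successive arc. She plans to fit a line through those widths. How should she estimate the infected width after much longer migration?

Her counts can describe the early sector, but the line should not be extended. Plugs sample the same pattern that a camera would see, and they share its boundary. With T7 and E. coli in this medium, the sector typically stops widening, its two sides come back together, and a narrow band of infection advances with the bacteria. Since this can require about 30 hours, all three arcs may fall within the opening phase. Even a perfect linear fit would not reveal the later width.

She should measure that width directly.

1. Prepare 24-cm plates with 200 ml of the same agar, including duplicates for each sampling time, because removing plugs disturbs the gel.
2. Deposit 1 μl of host beside a corner and 1 μl of T7 about 2 cm down the diagonal.
3. Set up doses from a few plaque-forming units to 10,000 or above, along with an uninfected control. Sparse phage can fail to be transported.
4. Apply a mineral oil overlay after 1 hour.
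5. Follow the plates for about 48 hours. Scanning at 300 dpi every 10 minutes will show where to sample.
6. Take plugs across the current front at early, middle and late times. Space them closely around the tip of any trail, since widely spaced plugs could straddle a thin infection and miss it.
7. Plot the width of the cell-poor gap against migration distance, and mark where phage is recovered.

If the gap dwindles to a continuing trail whose tip yields plaques, she should report a transient sector and give the trail's width as the late value. If the trail gives out, she needs other doses and a resistance test on front cells before describing escape. If widening lasts throughout, her result holds only as far as she sampled.

She should drop the extrapolation and repeat the sampling on large plates.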